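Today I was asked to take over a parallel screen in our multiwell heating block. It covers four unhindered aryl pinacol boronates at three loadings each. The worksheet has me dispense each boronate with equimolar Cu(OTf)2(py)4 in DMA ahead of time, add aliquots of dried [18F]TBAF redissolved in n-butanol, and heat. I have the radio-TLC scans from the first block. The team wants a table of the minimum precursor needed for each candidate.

These scans come from vials loaded in advance for convenience, so in every one the fluoride met copper and boronate simultaneously. That can cut conversion by around half at low loading. My whole table could overstate our needs, and repeating the same layout would never reveal it.

I will dispense the boronates last. Each vial gets 200 µL of the butanol solution of fluoride, dried with little base, followed by its copper in 100 µL DMA. I will stir these for 5 minutes at room temperature, outside the block, staggering the starts to keep timing equal. Then I will add boronate in 300 µL DMA, stir at 110 °C for 10 minutes, cool, and add 1 mL water.

There is little evidence on how well this carries between substrates, so my first block will test both sequences in replicate for every candidate, using 7 µmol each of boronate and copper. Wherever the pre-stir helps, I will keep it while lowering both reagents together. Those new curves will supply the table.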